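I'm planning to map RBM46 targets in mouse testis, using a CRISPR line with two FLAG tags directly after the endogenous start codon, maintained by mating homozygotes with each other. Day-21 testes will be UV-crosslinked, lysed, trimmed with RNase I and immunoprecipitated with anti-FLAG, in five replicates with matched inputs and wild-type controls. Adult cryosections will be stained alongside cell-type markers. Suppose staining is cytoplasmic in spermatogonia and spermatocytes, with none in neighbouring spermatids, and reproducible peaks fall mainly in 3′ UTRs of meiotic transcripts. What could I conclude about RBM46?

Both the staining and the binding map report on tagged RBM46, so I would first ask whether it behaves like the native protein. An N-terminal tag can disturb folding or interactions, and a substantial disturbance could change where the protein sits or what it binds.

Your breeding scheme already provides a strong functional test. RBM46 is required for germ cells to proceed into meiosis, and mice lacking it are infertile. In your homozygotes, every copy carries the tag, yet they sustain the line and their testes contain spermatids. A protein that was substantially mislocalised or unable to recognise its essential targets would be very unlikely to support that. The tag is also small, and expression comes from the endogenous locus. Fertility cannot certify every individual binding site, but there is no good reason here to think that the overall pattern is a tag artefact.

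The remaining design supports a direct reading. UV crosslinking captures close contacts between protein and RNA, and RNase trimming narrows them to local binding regions. Matched inputs account for transcript abundance, wild-type testes reveal anti-FLAG background, and five replicates establish reproducibility. Day-21 testes are rich in spermatocytes, so they sample cells in which your staining places the protein.

With peaks enriched over both controls, you could conclude that RBM46 is a cytoplasmic RNA-binding protein of spermatogonia and spermatocytes, undetectable in spermatids, that binds mainly the 3′ UTRs of meiotic transcripts in the day-21 testis. Those transcripts are its direct binding targets, and the pattern supports a role in post-transcriptional control of the meiotic programme, with effects on their stability or translation as the natural next question.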